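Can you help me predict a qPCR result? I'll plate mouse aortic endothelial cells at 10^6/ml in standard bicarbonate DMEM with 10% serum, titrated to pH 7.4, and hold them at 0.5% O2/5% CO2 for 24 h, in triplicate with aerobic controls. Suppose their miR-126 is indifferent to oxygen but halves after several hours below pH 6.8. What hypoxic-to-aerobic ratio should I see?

You should see a ratio of about 1, within ordinary qPCR scatter.

Since oxygen itself has no effect, the only route to a decrease is for the hypoxic medium to spend several hours below pH 6.8. Hypoxic cells do release more lactic acid, and yours are fairly dense, so it is worth comparing that acid with the buffer.

Standard DMEM contains 44 mM bicarbonate, or roughly 35 to 40 mM after adding serum and titrating. Under 5% CO2, that settles near pH 7.6, so re-equilibration initially pushes both groups slightly alkaline. Reaching pH 6.8 at the same CO2 requires bicarbonate to fall to about 6 mM, which takes roughly 30 mM of acid, because the CO2 generated escapes into the chamber.

As a rough estimate, strongly glycolytic cells release 0.2 to 0.5 pmol of lactate per cell per hour. At 10^6 cells/ml, that adds about 5 to 12 mM over 24 hours, leaving the medium around pH 7.4 to 7.5. Even twice the upper rate would leave it near 7.0 or above at harvest. The aerobic wells will also accumulate lactate, since endothelial cells rely heavily on glycolysis anyway.

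The hypoxic cultures may finish slightly more acidic than the controls, but both should stay comfortably above your threshold. Normalised to an oxygen-stable reference RNA, miR-126 should be unchanged, with a ΔΔCt near zero.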